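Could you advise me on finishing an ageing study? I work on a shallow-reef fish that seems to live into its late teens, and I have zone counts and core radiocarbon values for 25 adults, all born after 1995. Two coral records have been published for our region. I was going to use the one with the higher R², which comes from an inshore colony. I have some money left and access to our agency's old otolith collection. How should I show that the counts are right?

Spend the money on the old collection. R² cannot tell you which coral, if either, shares the level of your fish, and an inshore position does not tell you the direction of any difference. Cores that match a coral reading about 5‰ high are underaged by roughly two years. Evidence on offset sizes is geographically narrow, so measure your own.

1. Choose 25 to 30 otoliths with capture dates, from several sites over about thirty years. Analyse age-0 specimens whole and take the outer 0.2 mm beside the sulcus from adults.
2. Fit Δ14C against the middle of each sample's growth period, with 95% prediction intervals.
3. Check both corals against that line for slope and level. Coral minus otolith, divided by the yearly decline, gives the years a match would conceal.
4. Place each core at capture year minus count, plus spawning fraction, plus half its growth period.
5. Find which age shift, from −3 to +3 years, minimises squared residuals from your otolith line. Zero supports your counts, though one-year differences may be indistinguishable.

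Also confirm where the juveniles live. Estuarine, deep or upwelled water can make correct ages look too old, and an unknown nursery leaves the test inconclusive.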